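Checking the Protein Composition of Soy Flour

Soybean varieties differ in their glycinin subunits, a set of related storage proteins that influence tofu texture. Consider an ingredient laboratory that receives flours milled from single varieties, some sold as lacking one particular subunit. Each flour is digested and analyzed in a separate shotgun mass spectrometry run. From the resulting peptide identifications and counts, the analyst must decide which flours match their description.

Detection alone cannot settle the matter. Flour lacking a subunit may give weak matches to several of its unique peptides, so the customary two-peptide criterion can reject a correctly described product. Demanding no matches could reject them all.

Map the subunit's exclusive peptides onto its mature sequence. Express the residues covered in each flour as a percentage of those covered across all flours. Plot this against the mean count of a fixed set of non-overlapping exclusive peptides spanning the region, ideally including a verified negative variety.

Draw boundaries in the gap between groups. Strong signal along nearly the whole region indicates presence, whereas faint, patchy signal indicates probable absence. Leave other patterns undecided, and report abundance if no gap appears. Check that an abundant subunit common to all varieties stays steady. Since error rates are unknown, verify representative calls by sequencing or with a specific antibody.

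Coverage fails when positive and negative flours share a tandem mass tag batch. In that design, compare intensities with known negatives in the batch and confirm independently.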